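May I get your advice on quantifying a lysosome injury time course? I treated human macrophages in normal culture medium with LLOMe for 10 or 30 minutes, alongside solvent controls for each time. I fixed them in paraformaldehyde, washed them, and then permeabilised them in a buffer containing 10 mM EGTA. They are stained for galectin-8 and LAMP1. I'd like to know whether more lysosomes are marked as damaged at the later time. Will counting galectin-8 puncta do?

These puncta form when a lysosomal membrane breaks in a living cell and cytosolic galectin-8 gathers on the exposed glycans. Fixation then holds the protein in place.

That recruitment can depend on local Ca²⁺ signals, at least at macrophage phagosomes, so loading live cells with a fast chelator such as BAPTA-AM can hide damage. Galectin-3 would be the better marker in such a comparison. Your cells met EGTA only after fixation, when recruitment was over, and galectin-8 needs no Ca²⁺ to bind glycans. Go ahead with your count.

Segment galectin-8 and LAMP1 separately, using the same settings for both times. Count galectin-8-positive lysosomes per cell, or use their fraction of all lysosomes if organelle numbers change. Check that neighbouring puncta have not merged in the most heavily labelled cells. Within each experiment, subtract the matching solvent mean from each LLOMe mean. Then compare the corrected 10-minute and 30-minute values, paired by independent experiment, and report the difference with its uncertainty.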